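Dear colleague,

Two negative charges placed in the greasy groove of TRC40, a carrier of membrane proteins, make it drop its usual passengers. A few others hang on, possibly attracted by the new charges. Anyone calling that groove dead would conclude that they bind elsewhere. Whenever we assume that a function is gone, we risk crediting its remnants to something else. This brings me to your birds.

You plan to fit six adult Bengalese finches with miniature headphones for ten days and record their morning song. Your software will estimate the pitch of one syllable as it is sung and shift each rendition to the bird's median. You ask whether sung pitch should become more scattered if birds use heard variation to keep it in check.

It might, but your shifter is the altered groove, and some variation may hang on. Birds using that remainder could sing as steadily as ever, and you would wrongly credit a mechanism that needs no hearing. The resemblance is one of logic only.

My suspicion comes from human speech. Audapter enlarges natural formant variation accurately, yet its full clamp seems to leave about half the measured deviation, probably through imperfect estimation and filtering. The evidence is slim, and the fraction may not carry over to birdsong.

So record the headphone output alongside the song, and measure pitch in both with a separate offline tracker. For each bird, divide mean delivered distance from the median by mean sung distance. Include unshifted playback, which should give about 1. Choose your setting from those recordings, and describe the clamp as partial attenuation until they show otherwise.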